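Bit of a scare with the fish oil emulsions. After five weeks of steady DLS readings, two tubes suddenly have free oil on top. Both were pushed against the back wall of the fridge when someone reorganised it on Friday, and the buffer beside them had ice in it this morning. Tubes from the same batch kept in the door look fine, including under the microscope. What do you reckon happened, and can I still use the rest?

Those two almost certainly froze against the back wall, and the door tubes should be fine to use. Growing ice crowds droplets together and ruptures their coatings, releasing oil on thawing. Freezing also concentrates salts and can shift the pH, especially in sodium phosphate buffer.

Here is what I'd do:

1. Discard the two oily tubes and record them as suspected freezing damage. Shaking or rehomogenising won't give you equivalent samples.
2. Gently invert the door tubes and run DLS. If size and polydispersity match your earlier readings, that and your normal microscopy are enough to carry on. Check anything else stored near the back individually.
3. If oxidation matters to your experiment, measure the peroxide value, since five-week-old fish oil can oxidise with no change in droplet size.
4. Move the rest into a closed, labelled box towards the front of a middle shelf. Keep a min/max probe in a tube of water beside them, aiming for about 4 °C, and check whether the thermostat was knocked on Friday.

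I'd only remake the batch if the unfrozen tubes also start coarsening or releasing oil. If you want confirmation, freeze a small aliquot overnight and look for the same oil layer after thawing.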